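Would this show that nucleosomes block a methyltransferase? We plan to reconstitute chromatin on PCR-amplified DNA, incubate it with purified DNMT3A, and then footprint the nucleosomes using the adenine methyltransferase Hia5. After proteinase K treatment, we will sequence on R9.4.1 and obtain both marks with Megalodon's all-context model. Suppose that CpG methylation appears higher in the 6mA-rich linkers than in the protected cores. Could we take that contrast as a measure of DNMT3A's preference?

Best answer. Pre-existing methylation would be most people's first objection, but your PCR-amplified template starts without it.

What complicates the comparison is that the label defining your two categories also affects the signal used to compare them. Where a classifier copes poorly with overlapping modifications, probably because it doesn't recognise their joint signature, labelled and unlabelled regions can seem different even when the quantity of interest is equal.

Your linkers will carry abundant 6mA and your cores little. This Megalodon model loses much of its CpG accuracy on adenine-methylated DNA, so I suspect it would read the linkers less reliably. The direction of error isn't established. A real preference could be inflated or understated, and you couldn't attribute the contrast wholly to DNMT3A.

Call CpGs with Nanopolish or nanoHiMe instead, because these hidden Markov model callers withstand nearby 6mA, and use only log-likelihood ratios at or beyond ±1.5. Test this on your template by sequencing naked DNA left untreated or treated with M.SssI, Hia5 or both. A suitable caller should distinguish methylated from unmethylated CpGs about equally well with and without Hia5. Then locate the footprints through separate 6mA calls in windows of about 50 bp, accepting coarse boundaries, and join them to the CpG calls by read and position.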